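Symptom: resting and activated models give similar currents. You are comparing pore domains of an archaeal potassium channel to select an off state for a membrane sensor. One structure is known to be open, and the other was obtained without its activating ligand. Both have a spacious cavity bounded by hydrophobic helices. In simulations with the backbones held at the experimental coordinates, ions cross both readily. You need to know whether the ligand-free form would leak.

The likely cause is the held backbone. A wide cavity can block ions by dewetting, which may require its helices to approach one another and turn hydrophobic groups inward. Side-chain freedom alone cannot supply that motion. Apply these steps to both structures, giving most care to step 2.

1. Minimize, then let the cavity fill for about 50 ns with backbone restraints of 1000 kJ/mol/nm².
2. Remove every protein position restraint. Simulate without voltage for at least 200 ns, until cavity waters, Cα distances between opposite inner helices, lining side-chain orientations and hinge hydrogen bonds reach plateaus.
3. Launch five to ten unrestrained replicas of about 1 µs in 1 M KCl at 300 mV. Use the field E = V/Lz, with Lz the box height. Compute I = Ne/t, where N is net crossings, e is the elementary charge and t is time.
4. Verify that any narrowing is modest, repeats across runs, leaves the tetramer whole and does not occur in the open control.
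5. Look for lipids slipping between subunits, since they can dry an open cavity or collapse a closed one. If they enter, add dummy atoms in the cavity that weakly repel only lipid tail carbons. Confirm that water and current match unmodified replicas where lipids stayed out. Report the entry, whose physiological role is unresolved.
6. Classify the relaxed pore as non-conducting if hydration and current are both far below the control. It may still hold 40–80% of bulk water density.
7. Confirm similar hydration at 150 mV and 0.15 M salt.
8. Optionally, rerun with the inner helices restrained to measure the effect of relaxation. Present deposited and relaxed conformations separately.

This guidance rests on few channels and mainly on CHARMM36m, so check the leak in bilayer recordings. It does not establish the physiological closed state. If gating occurs at the filter or a bundle crossing, a dewetted cavity may be only an intermediate.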